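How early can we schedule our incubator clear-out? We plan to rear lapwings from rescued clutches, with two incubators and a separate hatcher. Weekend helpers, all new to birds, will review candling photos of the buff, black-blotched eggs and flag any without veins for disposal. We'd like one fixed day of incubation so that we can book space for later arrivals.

Best answer: Your date depends on a test in which something tiny must show through something dark. With tests like that, a negative may only mean that the view was blocked, and waiting longer needn't unblock it.

Lapwing blotches probably hide veins in photographs. I'd therefore suspect that any date you choose will clear out live embryos along with the failures, and disposal would erase the evidence of the mistake.

Try building the schedule around the air-cell boundary. In crested ibis, a clean edge in the blunt-end picture is the best-supported sign of life for novices, and a fuzzy edge suggests a dead or infertile egg. It only sharpens over Days 7–12 in that species, so early fuzziness proves nothing, and lapwings will need their own calendar.

For the first season, keep the flagged eggs and photograph both ends every few days. Find the age by which eventual hatchers consistently have a sharp edge, then test your helpers blind on known outcomes. If they do well, book the clear-out after that age, with an experienced candler confirming each disposal.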